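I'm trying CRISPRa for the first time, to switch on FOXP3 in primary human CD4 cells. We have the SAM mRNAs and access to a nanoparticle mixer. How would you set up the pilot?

I'd first optimize delivery with GFP mRNA, then set the RNA ratio and screen three or four guides in two donors. Start with naive or CD25-depleted CD4 cells so existing Tregs don't muddy the result. Choose guides within about 200 bp upstream of the FOXP3 transcription start site, and order them with chemically protected ends and both MS2 aptamers, since ordinary sgRNAs won't recruit MS2-p65-HSF1 (MPH).

Use a T cell lipid kit, or SM-102, DSPC, cholesterol and PEG-lipid at 50:10:38.5:1.5 mol%. Start with dCas9-VP64 mRNA, MPH mRNA and guide at 0.8:0.00625:1 by mass in pH 4 citrate. Mix at 3:1 aqueous to ethanol with an N/P ratio of 6, then dialyze into PBS. Aim for 70 to 120 nm, PDI below 0.2 and encapsulation above 80%.

Activate the cells with CD3/CD28 and 100 IU/mL IL-2 for 48 hours, remove the stimulus, and plate 100,000 per well in a 96-well plate. Try 100, 300 and 600 ng total RNA per well in serum-free T cell medium with 1 µg/mL ApoE, which helps uptake. Take forward the dose giving the most GFP-positive cells with good viability.

MPH is kept low because an excess can activate promoters without a targeting guide. The best amount for FOXP3 may differ, so initially package it separately and titrate from 100 to 0.1 ng per well, plus zero, with the other RNAs fixed. Take the lowest dose that nearly maximizes the gap between pooled FOXP3 guides and a non-targeting guide, with the latter near untreated levels.

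Include untreated cells, a non-targeting MS2 guide, a validated guide against another gene, and TGF-beta plus IL-2 during activation as a staining control. The non-targeting comparison matters most, because activation alone transiently induces FOXP3 in human T cells. Run qPCR at 24 and 48 hours, and flow for FOXP3, CD25 and viability at 48 and 72 hours, using a transcription factor fixation kit. Expect expression to fade eventually, but check day six too, as the response can build slowly. Add a suppression assay before calling the cells Tregs.

If single guides are weak, pool the best two or three. If background FOXP3 hides the effect, rest the cells for several days before dosing, accepting lower uptake. If GFP delivery stays poor, electroporate the same RNAs.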